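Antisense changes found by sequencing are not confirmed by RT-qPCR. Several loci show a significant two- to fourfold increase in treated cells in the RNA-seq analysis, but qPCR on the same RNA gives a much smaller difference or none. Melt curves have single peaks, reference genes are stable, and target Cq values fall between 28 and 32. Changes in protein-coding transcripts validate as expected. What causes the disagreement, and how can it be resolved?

The likeliest cause is that the RT-qPCR is not strand specific. Random hexamers or oligo(dT) copy both strands, so abundant, unchanged sense RNA masks the antisense increase. Both strands give the same amplicon, so melt curves look clean.

To measure antisense alone:

- Treat the RNA with DNase, then reverse transcribe 0.5 to 1 µg using an antisense-specific primer carrying a nongenomic 5′ tag.
- Use a thermostable enzyme at 50 to 55 °C, with about 6 µg/mL actinomycin D to suppress second-strand synthesis.
- Remove leftover primer with exonuclease I, then amplify with the tag primer and a gene-specific primer.
- Include primers for the reference genes in the RT.

Run no-RT and no-primer controls first. A no-RT signal within about five cycles of the sample points to genomic DNA, the second suspect at these Cq values. Signal without an RT primer reveals self-priming, which tagging addresses. Also check that each amplicon lies within the induced region and amplifies at 90 to 110% efficiency.

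If the disagreement survives, examine the libraries. Wrong-strand leakage can mimic induction when it differs between groups, so compare wrong-strand fractions per sample and look for antisense reads sharing the sense splice junctions. A northern blot with a strand-specific probe, or digital PCR on tagged cDNA for scarce targets, can settle the important loci.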